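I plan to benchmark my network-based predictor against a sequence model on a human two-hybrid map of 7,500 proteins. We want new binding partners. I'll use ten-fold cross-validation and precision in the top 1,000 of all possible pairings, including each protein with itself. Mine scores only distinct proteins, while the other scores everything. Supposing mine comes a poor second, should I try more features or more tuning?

Best answer: Before either, notice that your competitors differ in which questions they attempt. When something besides the ability of interest feeds a score, whoever has more of it gets undeserved credit. Brain researchers face a possible example: low spinal fluid protein levels can track apparent white matter damage, but enlarged fluid cavities may both dilute the proteins and contaminate the images.

Your extra ingredient is access to self-pairs, which in human two-hybrid data can be positive tens of times more often than other pairs. If the sequence model favours them, it can lead comfortably while finding hardly any partners, and you might rebuild the better tool. A new screen could flatter it too, as homodimers really do bind.

So count the self-pairs in its top 1,000. Then compare the models off the diagonal: strike self-pairs and training pairs from both candidate sets, and self-interactions from the held-out positives. Rerank, take a full 1,000 again, and recalculate precision. Report its self-interaction performance as a separate result. Start tuning only if yours still trails on pairs of different proteins.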